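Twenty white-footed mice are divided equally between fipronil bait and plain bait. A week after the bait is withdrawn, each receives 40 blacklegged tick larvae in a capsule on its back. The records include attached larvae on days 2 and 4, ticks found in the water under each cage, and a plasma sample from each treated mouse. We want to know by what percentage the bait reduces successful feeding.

Start with one mouse, on which R larvae feed fully and detach by day 4. Of these, U were not seen on day 2. Another L larvae disappear from the day 2 count without completing a meal, and N are first seen on day 4. The fall in attached larvae is therefore

D = R − U + L − N.

D equals R only if the other terms cancel. Microscopy misses many feeders, so U is substantial. On treated mice, dead larvae remain in both counts and R is small, so U and N easily push D to zero or below. Setting negatives to zero then scores a mouse with survivors as fully protected. Efficacy tends to be inflated, and the evidence is too thin to supply a correction factor.

Since two counts cannot reveal these terms, measure R directly. With each mouse in its own wire cage above a moat, collect twice daily from infestation through day 4, or until live larvae finish. Separate replete larvae from flat ones.

Because all mice received 40 larvae, the concurrent control mean of R, called C, estimates the yield without treatment. If the treated mean is T, the bait prevented C − T meals per mouse, giving

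Efficacy = 100 × (C − T) / C.

A meal does not guarantee a molt. Hold the larvae about eight weeks and apply the same equation to nymphs per mouse.

Larvae on one mouse share its dose, so there are ten replicates per group, and one underdosed mouse can contribute all of T. Report how many mice yielded replete larvae, and plot each treated mouse's yield against plasma fipronil sulfone to locate the protective level.

The derivation assumes successful infestation and comparable recovery. Verify that every control yields replete larvae, and compare the fractions of applied larvae accounted for. The result applies to capsules and does not establish field efficacy.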